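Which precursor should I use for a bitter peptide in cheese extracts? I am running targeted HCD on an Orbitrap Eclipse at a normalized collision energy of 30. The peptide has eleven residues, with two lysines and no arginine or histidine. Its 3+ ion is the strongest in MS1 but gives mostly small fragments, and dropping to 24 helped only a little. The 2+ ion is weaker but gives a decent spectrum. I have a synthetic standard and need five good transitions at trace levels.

Try the 3+ near 15 before abandoning it. Its charge exceeds its total of Arg, Lys and His (the N-terminus does not count), so one proton is probably free to drive cleavage. At 24 you may still be smashing the useful fragments. Half the default sounds too gentle for five transitions, but several long fragments can be strong by then, even with precursor left over.

The best energy can be around ten units below that of the 2+. That is no established offset, and instruments differ, so measure both on your Eclipse. Infuse the standard and cover 4 to 42 in increments of 2, with five scans each, shuffled. Drop precursor-derived peaks and anything under three residues. Average the repeats, then plot the absolute intensity of whichever fragment ranks fifth at each energy. Take the maximum, making sure the curve descends on both sides.

Finally, compare the two charge states by LC-MS, each at its own best energy, and save a reference spectrum for the one you choose.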